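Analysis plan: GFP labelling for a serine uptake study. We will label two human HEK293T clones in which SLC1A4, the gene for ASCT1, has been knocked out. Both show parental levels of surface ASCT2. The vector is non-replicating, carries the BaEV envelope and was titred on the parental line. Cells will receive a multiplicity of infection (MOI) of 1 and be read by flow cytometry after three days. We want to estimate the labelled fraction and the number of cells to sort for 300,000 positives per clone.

A GFP-positive cell arises when a particle binds a receptor, enters and delivers its gene, so a titre mostly reflects the best receptor on the cells used to measure it. For BaEV on human cells, that receptor is ASCT2. When ASCT2 is missing and only human ASCT1 remains, the effective titre can fall a thousandfold or more, despite strong cell fusion. Such targets need their own dose pilot or another envelope.

Our clones have lost ASCT1 and retain normal ASCT2. The parental titre therefore applies, and we will dose as usual.

The vector volume will be the cell number multiplied by the MOI and divided by the titre. The expected positive fraction is f = 1 − exp(−MOI), or about 63%. We will set gates on untransduced cells of each clone and report the background-subtracted fraction.

The sorting input will be the required yield divided by (f × recovery). Assuming 50% recovery, this is about 950,000 cells per clone. We will prepare 1.5 million to cover ordinary handling losses.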